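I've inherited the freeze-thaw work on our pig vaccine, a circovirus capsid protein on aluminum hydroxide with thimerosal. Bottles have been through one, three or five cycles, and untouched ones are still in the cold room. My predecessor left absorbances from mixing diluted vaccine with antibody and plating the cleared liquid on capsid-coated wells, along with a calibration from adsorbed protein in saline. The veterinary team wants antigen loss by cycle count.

These absorbances come from whatever antibody the vaccine failed to capture, delivered in liquid that still holds thimerosal. That may impair the coating or antibody, lowering the curve's ceiling and altering its steepness, so the saline calibration could hide losses. I can't assume how much for this protein and adjuvant; I'll compare it with untouched vaccine.

I'll rerun with cold-room bottles as the reference, impose their logistic plateaus and slope on the cycled bottles, and check the fit. From the midpoint concentrations, percent lost is 100 × (1 − untouched midpoint/cycled midpoint).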